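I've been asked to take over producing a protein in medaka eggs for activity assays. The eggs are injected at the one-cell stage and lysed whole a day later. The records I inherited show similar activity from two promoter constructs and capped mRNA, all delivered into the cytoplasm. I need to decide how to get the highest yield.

Since I'm lysing everything, protein made outside the embryo counts too. The cytoplasmic tie can't choose my construct, because promoter and site interact. An ef1αA plasmid gives about 3.5 times more activity in yolk, while β-actin and mRNA gain little or nothing.

I'll therefore inject the yolk with 2–4 nL of ef1αA Ds plasmid (10 ng/µL) plus Ac mRNA (100 ng/µL), adding a quarter more eggs to cover deaths. The evidence is slim, so I'll check my own protein's lysate activity from both sites.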